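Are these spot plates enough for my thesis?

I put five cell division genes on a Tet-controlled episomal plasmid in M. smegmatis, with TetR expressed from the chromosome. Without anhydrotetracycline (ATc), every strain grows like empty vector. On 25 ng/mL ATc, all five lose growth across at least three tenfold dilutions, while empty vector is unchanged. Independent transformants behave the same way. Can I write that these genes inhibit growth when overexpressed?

Yes, you can write that from the plates you have.

The time to worry about an ATc assay is when a gene appears to do nothing. Inducer does not necessarily free the promoter completely from TetR, so protein can stay below the amount needed to affect growth. Before calling such a gene harmless, you would transform its plasmid into cells lacking TetR and look for a severe shortage of colonies relative to empty vector.

All five of your genes already inhibit on induction. Each evidently reaches its threshold, and you have no negative result that residual repression could explain. A reproducible induction result is sufficient for a positive call, so repressor-free transformations would not change your conclusion.

Show the induced and uninduced dilution series side by side, including empty vector, which demonstrates that this ATc dose is tolerated. State the dose, incubation time and number of independent transformants, and give the approximate drop in plating for each gene. Keep the phrase "inhibit growth when overexpressed," because missing spots do not tell you whether the cells died or merely stopped dividing.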